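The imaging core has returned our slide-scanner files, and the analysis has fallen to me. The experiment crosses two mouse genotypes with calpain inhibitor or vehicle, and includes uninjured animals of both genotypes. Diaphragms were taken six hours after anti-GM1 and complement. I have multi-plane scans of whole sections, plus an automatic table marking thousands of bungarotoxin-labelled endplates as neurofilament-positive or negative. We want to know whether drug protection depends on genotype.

Above all, I must split the positive calls into intact and broken terminals. The scanner only detects stain, and neurofilament damaged this recently may remain as a scatter of bright dots. Thousands of endplates won't correct that misclassification. If one genotype clears its fragments sooner, I could even report a false difference in protection.

I can't assume fragments persist in both lines, since the evidence is slim. I'll look at injured and uninjured examples from each and lock my criteria before comparing treatments.

Next I'll draw at least 100 endplates per mouse from the bungarotoxin detections, ignoring the automatic calls, and view them under coded names. Connected, clearly drawn branches are normal, disconnected bits are fragmented, and background alone is absent. I'll follow suspected gaps across focal planes and reimage by confocal if the scans can't resolve them.

The genotype-by-drug model gets one number per mouse, 100 × normal / total scored, and I'll plot all three classes beside it. Before trusting it, I want uninjured mice to score nearly all normal and a blinded colleague to reproduce my calls.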